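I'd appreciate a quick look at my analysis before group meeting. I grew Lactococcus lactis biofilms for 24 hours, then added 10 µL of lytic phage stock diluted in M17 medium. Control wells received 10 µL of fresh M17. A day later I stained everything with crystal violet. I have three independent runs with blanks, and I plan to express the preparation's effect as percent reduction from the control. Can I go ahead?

Yes, you can. Baseline trouble arises when controls receive heat-inactivated stock, which can boost biofilm and thereby overstate removal or obscure stimulation. That effect varies among labs, and should be checked against medium if you ever use such a control. Your controls received an equal volume of fresh M17, so they already provide the right reference.

Subtract the blanks and calculate 100 × (control − phage) / control from each run's means. Present the three values with their average and spread as the reduction caused by your phage preparation.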